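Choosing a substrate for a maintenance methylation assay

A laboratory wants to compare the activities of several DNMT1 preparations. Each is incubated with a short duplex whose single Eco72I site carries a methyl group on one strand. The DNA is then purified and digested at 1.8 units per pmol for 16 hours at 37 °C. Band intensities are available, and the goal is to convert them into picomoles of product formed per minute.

Uncut DNA cannot simply be counted as product. Although these conditions cut unmethylated DNA completely and largely spare fully methylated DNA, very roughly half of the hemimethylated starting material survives, whichever strand is marked. That estimate is loosely established, so measure the cut fraction, h, of untreated substrate alongside unmethylated and fully methylated controls.

For a reaction with cut fraction C, conversion is approximately 1 − C/h. Multiply by the picomoles of substrate and divide by the methylation time, staying within the linear range. If h is 0.5, a half-intact lane means no detectable activity.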